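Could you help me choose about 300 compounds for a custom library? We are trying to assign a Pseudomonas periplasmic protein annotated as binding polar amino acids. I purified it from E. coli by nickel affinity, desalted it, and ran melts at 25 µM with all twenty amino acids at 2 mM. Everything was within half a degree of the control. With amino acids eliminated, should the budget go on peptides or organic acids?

Hold the order, because amino acids are still your best candidates. Your protein may have arrived with one bound from E. coli. Dialyse it through four changes of vigorously stirred buffer, then rerun those twenty at 2 mM. Although equilibrium reasoning says that such an excess should already have worked, a completely silent ligand can produce roughly 10 °C of stabilisation after this treatment. How often this happens is unknown. If the plate stays flat, unfold in 6 M guanidine hydrochloride, refold through two dialyses, filter, confirm a cooperative melt and retest. Buy the library only if that also fails.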